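# Choose LysM-Cre for live imaging of acute mouse uveitis

In live albino mice with primed mycobacterial uveitis in one eye, ROSA26 luciferase activated by the neutrophil driver S100A8-Cre gives no reliable acute contrast between eyes, although neutrophils dominate the early infiltrate. Individual mice can show contrast, and the inflamed eye can glow after excision, but choosing this driver to match the dominant cell risks spending a cohort and missing the inflammation. LysM-Cre gives modest contrast that peaks around day 2 and disappears by about five weeks, although low-grade uveitis persists.

1. Use LysM-Cre (Lyz2-Cre) to follow the influx. It reports myeloid cells broadly, so measure the neutrophil share separately by Ly6G flow cytometry.
2. Leave the fellow eye uninjected, and include primed sham mice given 1 µl of intravitreal PBS, because differences between eyes can arise without uveitis.
3. Image at baseline, on days 2 and 7, and then weekly. Starting ten minutes after luciferin injection, take three or four exposures of three minutes each.
4. Expect high, variable background even with LysM-Cre. Divide each eye's flux by head fur flux, then subtract the fellow eye's ratio from the injected eye's. This normalization is workable, though not shown to be better than alternatives, and it does not rescue S100A8-Cre.

Why S100A8-Cre fails is not established. Exposed skin in this line glows before induction and may mask the eye. Alternatively, oxidants and proteases in activated neutrophils may impair luciferase, in which case the LysM-Cre signal could come largely from monocytes and macrophages. LysM-Cre is the practical choice either way.

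To keep S100A8-Cre or use another one-eyed model, first image several induced and sham mice at baseline and the expected myeloid peak (day 2 here). Confirm uveitis by optical coherence tomography. Keep the line if inflamed eyes are consistently brighter after normalization, beyond baseline and sham differences. One or two bright eyes are not enough. If contrast is unreliable despite uveitis, pilot LysM-Cre, and use flow cytometry if that also fails. This check shows whether a line detects the inflammation, but cannot explain a failure.

Whether the driver ranking holds in other uveitis models, other organs, pigmented mice, bilateral disease or adoptive transfer is not established, nor is the performance of other neutrophil drivers. The signal is relative and is not calibrated to cell counts.

Matching the driver to the lineage remains right for lymphocytes in this model, where Lck-Cre works for T cells and Cd19-Cre for B cells. For live imaging of the acute myeloid influx in this model, choose LysM-Cre.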